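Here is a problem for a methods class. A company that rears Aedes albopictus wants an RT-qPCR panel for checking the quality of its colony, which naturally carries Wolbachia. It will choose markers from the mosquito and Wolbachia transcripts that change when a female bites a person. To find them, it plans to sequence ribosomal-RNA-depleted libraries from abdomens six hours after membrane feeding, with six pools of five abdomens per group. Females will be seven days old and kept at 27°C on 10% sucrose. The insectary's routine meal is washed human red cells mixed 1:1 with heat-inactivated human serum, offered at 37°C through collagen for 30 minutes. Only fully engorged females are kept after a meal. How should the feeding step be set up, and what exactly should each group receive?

My first thought is to give one group the routine meal and the other only sucrose. That would surely yield many changed transcripts, since red cells and serum provide distension, protein and heme. But the company wants transcripts that change when a female bites a person, and I would get a convincing list whether or not this meal reproduced that response.

So I need to consider what is missing. Washing and substituting serum remove most leukocytes, platelets and fibrinogen, while heating destroys complement activity. Active human complement can persist in the midgut for the first hours, so immune and stress responses at six hours could differ. Good egg production on the routine meal would not rule that out. I cannot say that Wolbachia would be affected, but I cannot assume otherwise.

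Fresh whole blood is the closer substitute, though it needs an anticoagulant. EDTA and citrate bind cations that complement needs, and heparin can inhibit RT-qPCR, so I favor hirudin. A membrane still omits skin, but that probably matters less to an abdomen than what enters it.

Could other differences masquerade as feeding responses? Age and rearing temperature are matched, and keeping only engorged females limits variation in meal size. Warmth, odor and time of day can be matched through sham exposure. Ribosomal depletion retains bacterial messages, although Wolbachia counts may be low.

I would therefore randomize seven-day-old females from one cohort into three groups, each supplying six pools of five from separate cages. The first receives freshly drawn, unheated, hirudin-treated whole blood from screened, consenting donors. The second receives the routine meal, showing which markers the company can use in everyday checks. The third faces a warm feeder it cannot reach and stays unfed.

All lose sucrose for the same 12 hours beforehand and get 30 minutes with collagen-covered feeders at 37°C. I would keep engorged females from the fed groups, restore sucrose to all and freeze abdomens six hours later, choosing markers from whole blood versus unfed.

I confidently expect shared digestive and yolk responses, but am unsure how far immune and Wolbachia responses will diverge. My two precautions are to use several donors, matched across both meals, and to exclude human sequences from read counts and primer targets.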